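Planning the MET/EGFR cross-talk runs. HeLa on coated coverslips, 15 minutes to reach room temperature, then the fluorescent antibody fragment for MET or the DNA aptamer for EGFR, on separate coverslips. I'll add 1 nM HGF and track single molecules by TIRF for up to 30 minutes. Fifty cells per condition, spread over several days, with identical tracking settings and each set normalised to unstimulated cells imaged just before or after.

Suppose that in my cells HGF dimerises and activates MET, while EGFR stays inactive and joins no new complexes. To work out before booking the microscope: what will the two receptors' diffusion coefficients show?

A diffusion coefficient reports on a receptor's surroundings as well as its partners. MET signals to lipid kinases and cortical actin, so HGF could in principle slow membrane proteins generally, making EGFR look as though it had joined a complex.

For that to matter, HGF would have to change the viscosity or confinement of much of the basal membrane by more than my measurement scatter. At 1 nM, it acts by binding a specific receptor and has no meaningful direct effect on the bilayer. MET makes up a tiny fraction of the membrane protein, so dimerising it adds negligible crowding. The lipids modified by its signalling are minor components, and actin remodelling tends to be local and is subdued at room temperature. Averaged over many tracks and fifty cells, any effect on a bystander should be small beside the effect on MET itself.

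Temperature drift could also shift both receptors, but equilibration and unstimulated cells imaged just before or after should keep that small. Separate coverslips mean that the probes cannot interfere with each other.

MET should slow. Doubling the size of a transmembrane protein changes its diffusion only modestly, but activated MET also recruits adaptors, clusters and gets held at endocytic sites. I expect a lower mean coefficient and more confined or immobile tracks, developing over the first several minutes. Unbound receptors will remain fast, so I cannot fix the size of the drop in advance.

EGFR gains no partners and moves through essentially the same membrane, so its coefficient and mobile fraction should match those in unstimulated cells.

The prediction for the booking is that HGF takes normalised MET diffusion below 1, while normalised EGFR diffusion stays at about 1, within day-to-day variation.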